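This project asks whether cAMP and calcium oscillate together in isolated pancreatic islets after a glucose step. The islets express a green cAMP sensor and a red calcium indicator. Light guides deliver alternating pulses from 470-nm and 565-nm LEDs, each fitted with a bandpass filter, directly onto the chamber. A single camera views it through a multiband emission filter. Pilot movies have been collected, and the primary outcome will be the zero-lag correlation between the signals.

The red channel will be validated before any correlation is calculated. Phosphor-converted 565-nm LEDs also emit near 425 nm, where a bandpass may no longer block. Any transmitted violet light could excite the cAMP sensor and place its fluorescence in the calcium frames, inflating our primary outcome. Correcting only the green channel would leave this error in place.

We will compare the full LED spectra with the filters' out-of-band transmission and fit a 450-nm longpass in the 565-nm excitation path. Because the leak's size is not established and varies by sensor, we will image islets expressing only the cAMP sensor with and without the longpass. If their 565-nm signal falls by more than ordinary transmission loss, the pilot movies will be replaced.

Next, we will image both purified proteins and buffer across several powers and exposures. Blank-subtracted slopes of off-peak against on-peak fluorescence will give each crosstalk ratio C at our ratio of illumination energies (power × exposure). Unless red contamination is negligible, we will apply F470 − C(red) × F565 before computing ΔF/F. C will never be tuned to abolish the correlation.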